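An enzymologist would naturally assume that a mutant sensor kinase is healthy if it still controls its reporter gene normally. Yet a badly damaged enzyme can retain enough activity to drive the whole response. Measuring how quickly the purified protein phosphorylates itself reveals the defect.

Immunologists meet something similar with chloroquine, which can deplete the molecules that display antigen to T cells. A control using ready-made antigen fragments still looks normal, probably because plentiful fragments stimulate T cells fully even with fewer display molecules. Both tests demand too little to register partial damage.

Exercise

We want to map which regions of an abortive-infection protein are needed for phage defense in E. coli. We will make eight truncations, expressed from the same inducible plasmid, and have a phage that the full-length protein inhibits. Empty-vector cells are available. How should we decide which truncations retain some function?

Solution

The task is to distinguish partial inhibition from none, which an undemanding endpoint does poorly. Counting plaques is tempting, but a phage producing far fewer offspring probably still makes one. Phage reproduction thus corresponds to kinase activity or antigen display, and the plaque to the reporter or T cell response.

Notice the reversal, however. It is the phage that looks deceptively healthy, so a partly active truncation could look dead, and its missing region indispensable.

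Plaque counts can understate defense, so measure multiplication in liquid for every construct, even if replicate plates agree. Induce cultures identically, match their densities, and confirm equal growth. Add 0.001 to 0.01 phage per cell, putting the same dose in cell-free medium to measure input. Shake for about three hours, aiming for at least hundredfold control amplification without reaching a plateau. Remove cells, titer on a defense-free strain, and divide final titer by input. Score a truncation as retaining function if this ratio is reproducibly below the empty-vector value across at least three biological replicates.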